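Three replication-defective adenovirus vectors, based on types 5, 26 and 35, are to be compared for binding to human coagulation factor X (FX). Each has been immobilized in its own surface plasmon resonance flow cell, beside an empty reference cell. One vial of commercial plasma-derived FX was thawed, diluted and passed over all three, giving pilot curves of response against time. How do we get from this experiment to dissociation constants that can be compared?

First inactivate any factor Xa in the FX: add the covalent inhibitor GGACK to 125 µM, leave for 30 minutes on ice, and then dialyze. The reason follows from how the curves arise.

For response R, FX concentration C and surface capacity Rmax, 1:1 binding gives

dR/dt = kon × C × (Rmax − R) − koff × R.

This assumes that the injected material only binds and leaves. Plasma-derived FX, however, can carry traces of the active protease Xa, which disturbs measurements on some adenovirus types. We therefore record

observed response = R + E(Xa activity, vector type),

where E is the disturbance. Sharing a vial fixes the first argument but leaves the second free, so E need not cancel between vectors. An empty reference cell cannot subtract it either. Removing Xa activity removes E for every type. GGACK does this at the active site, sparing the Gla domain through which FX binds hexon.

The remaining steps secure the other terms.

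1. To remove free inhibitor and match buffers, dialyze FX and vectors separately at 4°C against 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4.
2. Establish the stock concentration over a 1 cm path: FX in µM ≈ 17 × A280/1.16.
3. Make running buffer from fresh dialysis buffer plus 0.1% bovine serum albumin and 0.05% polysorbate 20.
4. Load a fresh chip as lightly as practical, within roughly 300–5,000 response units.
5. Inject at least four concentrations bracketing a pilot KD, one duplicated, at 50 µL/min. Extend one dissociation for tight binders.
6. Regenerate for two minutes with 3 mM EDTA replacing calcium and magnesium, then re-equilibrate for one minute.
7. Subtract reference and blank responses and fit globally. Report KD = koff/kon only where the model fits.

E rests on practical observation. Its sign and size are unknown, and capsid cleavage is an unproven explanation. Estimate it by comparing inhibited and mock-treated FX on fresh surfaces of each vector.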